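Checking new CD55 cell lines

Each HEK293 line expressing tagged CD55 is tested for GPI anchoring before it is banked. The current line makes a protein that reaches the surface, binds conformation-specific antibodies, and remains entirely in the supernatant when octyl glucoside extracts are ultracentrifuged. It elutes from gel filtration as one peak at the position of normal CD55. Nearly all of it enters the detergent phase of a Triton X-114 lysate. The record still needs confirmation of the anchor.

Aggregated proteins can stay aqueous despite an anchor and need guanidine denaturation before partitioning. This CD55 is folded and fully solubilized, so use the ordinary native assay.

1. Dilute the detergent phase in cold PBS and halve it to give matched samples.
2. Incubate one half with phosphatidylinositol-specific phospholipase C and one without, since transmembrane proteins also enter detergent.
3. Warm to 37°C, spin, and blot equal proportions of each phase for a fair comparison.
4. Record the protein as anchored if the enzyme depletes it from detergent, because that reflects lipid removal.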